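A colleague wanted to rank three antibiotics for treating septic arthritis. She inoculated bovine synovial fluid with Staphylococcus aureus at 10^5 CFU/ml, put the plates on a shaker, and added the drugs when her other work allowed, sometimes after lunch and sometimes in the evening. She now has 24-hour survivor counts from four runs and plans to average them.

Those runs may have tested different things, because the bacteria form aggregates that keep growing until dosing. Expect 5–30 µm aggregates at about 6 hours and visible clumps by about 9. Both occur in infected joints, and they may respond differently to drugs. She should choose a target size and repeat the assay, dosing when the culture reaches it. Results differ between labs, so she must first check her timing by imaging before, at and after 6 hours. A general ranking requires testing both sizes and reporting them separately.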